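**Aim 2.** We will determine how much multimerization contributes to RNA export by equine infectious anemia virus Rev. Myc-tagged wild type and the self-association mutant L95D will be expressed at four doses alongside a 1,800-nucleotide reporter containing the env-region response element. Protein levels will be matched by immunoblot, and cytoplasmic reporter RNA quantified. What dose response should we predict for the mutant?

**Review.** This aim treats a variant as selective because of the purpose for which it is usually made. A side chain can support several activities, however, and the phenotype reflects all that are lost. Tyrosine-to-phenylalanine changes in one bacterial kinase are a warning. Meant simply to prevent phosphorylation, they can imitate it, probably by also breaking a contact between subunits.

In your case the error would be exaggeration rather than reversal. L95D is known to impair nuclear localization together with multimerization, and equal bands on a blot say nothing about where a protein sits. I predict a nearly flat curve close to background. You would report multimerization as indispensable for an RNA that probably tolerates its weakening.

I suggest rewriting the aim around L95D fused at its C-terminus to an SV40 nuclear localization signal. It remains severely defective in self-association, so substantial export would argue that this reporter needs little of it. Expect less than wild-type activity even then, because localization is only partly repaired. E109K is a useful companion, being normally localized though milder. Budget for immunofluorescence and for short and long control transcripts. Please also confine the claim to the 1,800-nucleotide reporter, since longer RNAs tend to depend more heavily on multimerization.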